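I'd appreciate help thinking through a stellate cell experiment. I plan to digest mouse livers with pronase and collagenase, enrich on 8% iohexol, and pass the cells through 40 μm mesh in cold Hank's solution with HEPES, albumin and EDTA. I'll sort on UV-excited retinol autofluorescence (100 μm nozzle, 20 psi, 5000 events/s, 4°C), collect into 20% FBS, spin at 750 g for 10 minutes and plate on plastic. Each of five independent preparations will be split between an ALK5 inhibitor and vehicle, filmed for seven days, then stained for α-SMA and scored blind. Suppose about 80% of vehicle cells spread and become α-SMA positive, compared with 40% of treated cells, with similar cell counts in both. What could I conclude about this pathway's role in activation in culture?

We have stiff plastic driving activation in both arms, so let's ask what besides pathway inhibition could turn 80% into 40%.

Could isolation be responsible? Pronase, UV excitation and sorting can all stress cells. But UV exposure lasts only microseconds, the sort is cold and gentle, and we split each preparation afterwards. Any stress is shared, and 80% activation tells us the vehicle cells remain responsive.

Could we be changing which cells are present? The inhibitor might kill activating cells or suppress contaminating fibroblasts. Starting from 80 positive and 20 negative cells, reaching 40% by removal alone would mean losing about two thirds of the total. Similar counts argue against that, retinol sorting should leave few fibroblasts, and our films let us see whether droplet-bearing cells themselves stay compact.

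Then we have drug specificity. Common ALK5 inhibitors also block ALK4 and ALK7, so activin signalling could contribute. That limits how precisely we name the receptor, although TGF-β through ALK5 is the likeliest route in these cells.

We can conclude that signalling sensitive to this inhibitor, most likely TGF-β/ALK5, contributes substantially to stellate cell activation on plastic: blocking it halves the proportion that spread and express α-SMA by day seven. The remaining 40% could reflect incomplete inhibition or other inputs, such as stiffness, so we cannot yet call them ALK5-independent. Phospho-SMAD2/3 staining would show how complete the block is, and the films will help show whether activation has levelled off or is simply slower.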